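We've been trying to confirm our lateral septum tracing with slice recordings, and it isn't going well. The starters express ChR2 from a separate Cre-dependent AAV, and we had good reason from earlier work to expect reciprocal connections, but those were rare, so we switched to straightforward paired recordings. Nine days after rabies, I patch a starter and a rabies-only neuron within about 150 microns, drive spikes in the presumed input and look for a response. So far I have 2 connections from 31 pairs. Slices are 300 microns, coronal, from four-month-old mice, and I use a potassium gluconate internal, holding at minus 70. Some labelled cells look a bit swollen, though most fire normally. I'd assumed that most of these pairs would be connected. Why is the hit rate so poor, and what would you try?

My first suspicion is that your recording conditions are hiding connections. Lateral septal neurons are overwhelmingly GABAergic, and with a typical potassium gluconate internal, minus 70 is close enough to the chloride reversal potential that unitary IPSCs can vanish.

I'd fill the starter with a high-chloride internal, around 130 mM CsCl or KCl, and stay at minus 70, with NBQX and APV in the bath to quiet excitatory events. Keep potassium gluconate in the presynaptic pipette. Average 30 to 50 sweeps of paired spikes, about 10 seconds apart, and confirm responses with gabazine. For a quick test with your present solutions, hold the starter at minus 40 and look for outward currents. Also check your two hits, since fast inward currents might be excitatory or electrical.

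Even then, I wouldn't expect most pairs to connect. With several starters, a labelled neuron may supply a different one from the one you patched, and slicing cuts axons even between close neighbours. Use sparser starters, choose cells at least 50 microns deep, and test several inputs per starter. Biocytin fills will show whether axons leave the slice and another plane would be better.

Some nearby rabies-only cells may also have been infected directly through leaky TVA, with too little helper tag to see. This matters more as starters get sparser. Count local cells in several no-Cre mice with the same batches, doses and survival time. That estimates what share of your candidates is background, though it can't tell you which ones. If the share is large, diluting the TVA helper should reduce it.

The swelling suggests toxicity or slicing damage, and normal firing doesn't guarantee normal release. Try five to seven days after rabies, skip swollen cells, and use NMDG protective recovery for these adults. If unlabelled cells are swollen too, blame the slicing. CVS-N2c is a less toxic option if only infected cells suffer.

Change the internal first, and include unlabelled neighbours at matched distances, because enrichment over those is what validates the tracing. If pairs remain too slow, use an opsin-expressing rabies and stimulate candidate inputs individually with focal light while recording the starter. Omit the ChR2 AAV, and watch for direct photocurrent, as the starter will carry the rabies opsin too.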